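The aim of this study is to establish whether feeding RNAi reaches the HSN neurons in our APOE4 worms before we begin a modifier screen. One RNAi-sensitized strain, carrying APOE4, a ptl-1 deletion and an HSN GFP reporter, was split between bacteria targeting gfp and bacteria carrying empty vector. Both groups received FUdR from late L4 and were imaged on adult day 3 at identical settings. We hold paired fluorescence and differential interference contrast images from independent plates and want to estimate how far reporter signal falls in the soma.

A hasty reading of dim somas can mistake a genotype effect for neuronal damage, since APOE4 and ptl-1 deletion each reduce reporter brightness. That problem arises when brightness stands in for health across genotypes, and it calls for scoring proximal axon path and validating it against bagging. Here both groups are the same strain, and reporter signal is itself the quantity of interest. Standard intensity measurement is therefore appropriate.

An analyst unaware of treatment will outline each soma on the contrast image, so that strongly silenced cells are included, and transfer the outline to the fluorescence image. After checking for saturation, the analyst will subtract nearby background from mean soma intensity. Values will be averaged within each animal and then within each plate.

Knockdown will be calculated as one minus the ratio of mean corrected intensity under gfp RNAi to that under empty vector. We will report a confidence interval using plates as replicates. A clear reduction will be read as evidence of reporter silencing in the HSNs, and no axon scoring is required.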